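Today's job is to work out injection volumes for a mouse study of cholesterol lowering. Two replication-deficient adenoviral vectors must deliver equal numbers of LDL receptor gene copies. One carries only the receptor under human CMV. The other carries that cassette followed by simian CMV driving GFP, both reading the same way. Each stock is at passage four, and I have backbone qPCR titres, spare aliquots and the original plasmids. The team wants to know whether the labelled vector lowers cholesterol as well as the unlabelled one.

Dividing the target dose by the backbone titre assumes that every genome carries the receptor. In the labelled vector, though, the receptor sits between two related promoters. Human and simian CMV can recombine even at about 61% identity, and three passages can be enough to remove nearly all of the intervening gene. Deleted genomes still count in my titre and still express GFP. I could badly underdose one group, and we would blame the label for its weak response.

So the volumes must wait for a few checks.

First, I will draw the deleted genome, with a single hybrid promoter ahead of GFP, and pick digests that tell it from the intended one. One digest must cut out the receptor gene separately.

Second, I will run those digests on DNA from the purified stock we would inject, next to its plasmid. I am looking for extra bands and a receptor band that is too faint for the backbone bands.

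Third, I will quantify receptor and backbone copies in each stock and plasmid, and calculate F = (receptor/backbone in virus) / (receptor/backbone in plasmid). The intact share can be no higher than F.

Fourth, if the digests look right and F is near one, I will use volume = desired receptor copies / (backbone copies per microlitre × F).

If much of the receptor is missing, I will ask for a rebuild with EF1α driving GFP and a different polyadenylation signal on each cassette. Simply injecting more would give the groups unequal particle loads and spoil the comparison.

I cannot borrow a correction factor, because the evidence is sparse and losses may depend on the gene. The replacement will need its own digest and PCR before I calculate its dose.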